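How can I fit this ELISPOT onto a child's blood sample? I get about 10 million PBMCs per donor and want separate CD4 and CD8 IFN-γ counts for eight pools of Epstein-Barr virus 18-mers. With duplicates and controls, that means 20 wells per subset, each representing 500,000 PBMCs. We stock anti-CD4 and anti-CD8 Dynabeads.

Most people would halve the sample, deplete each half and discard the beads, leaving only ten wells per subset. Instead, put everything through one anti-CD8 separation and plate the captured cells, beads and all. Without added presenting cells, they give roughly as many spots as CD4-depleted PBMCs. The unbound cells supply your CD4 assay.

Resuspend each fraction in 2 ml and plate 100 µl per well. Use each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. Capturing CD4 cells, or giving them the higher dose, may cut their counts threefold. Evidence is limited, so check in known responders.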